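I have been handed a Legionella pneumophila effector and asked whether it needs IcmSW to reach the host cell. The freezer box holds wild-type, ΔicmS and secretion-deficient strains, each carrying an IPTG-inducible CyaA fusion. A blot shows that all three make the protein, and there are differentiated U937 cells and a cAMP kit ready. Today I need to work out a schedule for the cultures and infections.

My habit would be to grow everything until motile, but that would give the mutant a second defect. As ΔicmS cells enter stationary phase, ClpAP destroys the coupling protein DotL, and even effectors that need no adaptor are exported poorly. Matching the cultures will not save me, since the wild type keeps its DotL.

So I must infect earlier. I can, because Dot/Icm already works in growing cells and IPTG supplies my fusion. First I will blot hourly samples for DotL, loading equal cell amounts, to see when the mutant starts losing it. On assay day I will induce in early exponential phase for about 2.5 hours and collect in late exponential phase, ahead of that loss. Then I will wash, spin equal numbers onto the U937 cells and measure cAMP an hour later.

I want RalF and SdeA fusions alongside. After subtracting the secretion-deficient background, mutant divided by wild type should be near one for RalF and far lower for SdeA. If RalF sags despite equal expression, I will move the harvest earlier before believing anything about my effector.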